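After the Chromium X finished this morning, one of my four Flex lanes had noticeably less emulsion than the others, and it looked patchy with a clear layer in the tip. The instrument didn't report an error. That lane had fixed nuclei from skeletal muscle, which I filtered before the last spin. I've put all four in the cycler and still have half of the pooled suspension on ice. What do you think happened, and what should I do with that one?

It was most likely a partial clog from myofibril debris or nuclear clumps, which can re-form in a spin after filtering. A wetting failure can also give a patchy emulsion, and neither reliably triggers an error. Low volume favors a clog, especially if excess liquid remains in that lane's sample well. Photograph the chip and tubes if you can.

I'd rerun that pool today. Mix gently, pass it through a 30 micron filter, or 20 micron if debris persists, and recount with a nuclear stain. Load promptly on a fresh chip without spinning again, avoiding bubbles. If you have too few nuclei, accept a lower target.

If you can't run today, store it under your user guide's post-hybridization conditions, with Enhancer and 10% final glycerol at -80 °C, and filter after the post-thaw wash.

Let all four finish cycling and continue normally with the good three. Hold the suspect GEMs at 4 °C, where they keep for up to a week, and process them only if the rerun fails or nuclei are scarce. In that case, use a separate sample index and sequence shallowly first. A clog may just cost nuclei, but a barcode rank plot without a clear cliff suggests poor partitioning, and I'd exclude those data.

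Send 10x support the photos and lot numbers, since they may replace the reagents.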